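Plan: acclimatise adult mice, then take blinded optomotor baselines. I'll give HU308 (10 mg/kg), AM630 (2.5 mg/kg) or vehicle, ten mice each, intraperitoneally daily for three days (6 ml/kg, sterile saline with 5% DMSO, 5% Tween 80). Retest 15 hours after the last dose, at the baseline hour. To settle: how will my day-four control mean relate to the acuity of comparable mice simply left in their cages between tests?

The optomotor test finds the finest moving grating that evokes reflex head tracking. The reflex needs no training, and its threshold is stable from day to day in adults, typically about 0.4 cycles per degree in C57BL/6 mice. To shift it, the vehicle would have to affect the visual pathway or leave the mice too unwell to track at retest.

Could the DMSO or Tween do that? A 25 g mouse gets 150 µl a day, containing 7.5 µl of each, or roughly 0.3 g/kg. That is an ordinary vehicle exposure, well below the several grams per kilogram at which either becomes overtly toxic. Any discomfort, reduced activity or handling stress should pass within a few hours, and I am waiting 15 hours after only three injections. Testing at the baseline hour also removes time-of-day differences.

My day-four vehicle mean should therefore be essentially the same as that of mice left in their cages, and the same as its own baseline, within normal retest scatter.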